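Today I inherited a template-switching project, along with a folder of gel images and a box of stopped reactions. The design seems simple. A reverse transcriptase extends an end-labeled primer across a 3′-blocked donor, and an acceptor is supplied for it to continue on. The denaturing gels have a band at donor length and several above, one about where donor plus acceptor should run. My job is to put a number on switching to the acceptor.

My first instinct is to divide the upper bands by all completed products, but that only gives a ceiling. Size can't tell me what was copied. The block may not stop the enzyme entering a second donor at its tip or in the middle, and unannealed primer may initiate on a template's end. Even my nicely placed band could be a mixture.

So I need to cut out every upper region and sequence it, with amplification that works whether or not acceptor is present. About 100 independent reads apiece should put fractions within roughly ten percentage points.

For each region I'll record its intensity I, the share of reads c that open with a properly primed, finished donor copy, and the share of all reads a where that copy proceeds into acceptor. I'll count molecules once, include acceptor reached after a second donor, and say so. With U as finished, unswitched signal, including non-templated tails, my percentage is 100 × Σ(I × a) / [U + Σ(I × c)].

This unvalidated formula rests on evidence from one enzyme, so I'll also run a reaction without acceptor. It should match my inferred donor-derived signal only roughly, because the templates compete.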